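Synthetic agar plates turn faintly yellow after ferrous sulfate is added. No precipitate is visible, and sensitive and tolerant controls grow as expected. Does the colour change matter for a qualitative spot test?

No, a faint yellow tint doesn't matter for a qualitative spot test, so carry on and score the plates. Some ferrous iron oxidises on contact with air, and the resulting ferric species are yellow even in small amounts. Your sensitive and tolerant controls behave as expected, which is the best evidence that the plates are providing the selection you need.

There is no reason to change the recipe. Adding ascorbate or altering the pH just to remove the colour could change iron availability and shift a window that already works.

A few habits will keep later batches comparable:

- Make the ferrous sulfate stock fresh from pale blue-green crystals and filter-sterilise it, since it oxidises during storage and autoclaving.
- Add it once the agar has cooled to about 55°C, and swirl well so that every plate gets the same dose.
- Use plates at a consistent age, ideally within a few days, because oxidation continues after pouring.
- Keep both controls on every plate, and spot the same dilutions on a plate without added iron to confirm equal loading.
- Photograph on the same day of growth against the same dark background, as the tint can alter the apparent contrast of faint spots.

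I would only remake a batch if it turned rusty brown, became cloudy or stopped separating the controls. In that case, prepare a new iron stock and check the pH of the medium, because oxidation becomes much faster towards neutrality. In your methods, simply report the concentration as the amount of ferrous sulfate added.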